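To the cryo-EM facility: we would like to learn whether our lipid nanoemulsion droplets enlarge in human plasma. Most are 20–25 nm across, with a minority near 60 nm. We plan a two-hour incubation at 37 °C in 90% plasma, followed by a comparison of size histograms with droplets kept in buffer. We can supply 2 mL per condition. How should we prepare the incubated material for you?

Thanks for asking before you start. Your two conditions differ in what surrounds the particles, and that can change which ones get measured. The microscope records the full depth of the ice at once. Dissolved molecules above and below an object are printed over it as speckle, which a large object survives better than a small one.

Your main population is about the size of LDL, so we suspect it will fade in plasma while the 60 nm droplets stay visible. The histogram would move upward, and you could report growth where none occurred. Native VLDL could add to the illusion.

Neither obvious cleanup is dependable here. Plasma retained on a 100 kDa filter keeps enough protein after washing to hide LDL, so a good grid offers VLDL, a few small vesicles and only tentative LDL. Size exclusion on a 35 nm column gives a clean background but depletes LDL, and would probably deplete your small droplets as well.

Please send a pilot of three samples: droplets in buffer, the same amount added to washed plasma retentate immediately before freezing, and retentate alone. If the added small droplets are hard to find without any incubation, don't use retentate for sizing. Pilot a density separation instead, checking that it recovers both droplet sizes, and process a plasma-only blank alongside it.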